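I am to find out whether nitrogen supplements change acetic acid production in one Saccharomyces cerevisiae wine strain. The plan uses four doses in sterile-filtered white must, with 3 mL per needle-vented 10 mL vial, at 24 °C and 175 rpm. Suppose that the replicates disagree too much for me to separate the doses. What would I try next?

I would be keeping very little liquid in motion beneath a headspace connected to the room. At that scale, mixing also drives gas exchange, and slight differences between vessels may become large differences per millilitre. A step intended to make cultures alike can pull them apart.

My yeast would probably be receiving an uncontrolled oxygen dose on top of each nitrogen dose. More replicates would only sharpen an inflated acetic acid mean, and I might reject a useful supplement. Nor could I trust mean CO2 curves, which can match those of larger shaken vessels throughout.

So I would switch to 5 mL and stop shaking, which is the most repeatable setup known for these vials. Raising the fill alone is insufficient: shaken 5 mL tends to lower acetic acid and remains noisier, while shaken 3 mL can drive it and acetaldehyde far above wine levels. Since not every lab finds this, I would first run six replicates of each setup, compare coefficients of variation, and look for roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.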